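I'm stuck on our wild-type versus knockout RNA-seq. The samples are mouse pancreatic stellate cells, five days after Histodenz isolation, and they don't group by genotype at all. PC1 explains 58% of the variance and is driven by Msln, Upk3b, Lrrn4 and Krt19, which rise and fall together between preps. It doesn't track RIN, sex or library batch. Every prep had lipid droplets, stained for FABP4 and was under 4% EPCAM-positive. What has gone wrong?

Your preps almost certainly contain varying amounts of mesothelium. Those four genes mark cells from the pancreatic surface, which can co-purify on the gradient and grow well in stellate cultures. They are EPCAM-negative and can express FABP4, so a mixed prep can pass all your checks.

Confirm by co-staining spare day-five cultures for GPM6A (mesothelium) and SCA1 (stellate-type fibroblasts). Cobblestone patches with KRT19 and nuclear WT1 also support it. Meanwhile, score each sample on those four genes and plot by genotype. If the groups overlap, add the score as a DESeq2 covariate and check that hits survive dropping the worst preps. Simply deleting the markers won't help, because contamination affects thousands of genes.

If the score is confounded with genotype, or replicates are few, repeat the isolations. Trim off mesentery and sort retinoid-autofluorescent, SCA1-positive cells, excluding F4/80, CD45 and CD31. Retinoid alone probably lets mesothelium through. Before making libraries, check by qPCR that Upk3b and Msln have fallen sharply while Dpt is retained.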